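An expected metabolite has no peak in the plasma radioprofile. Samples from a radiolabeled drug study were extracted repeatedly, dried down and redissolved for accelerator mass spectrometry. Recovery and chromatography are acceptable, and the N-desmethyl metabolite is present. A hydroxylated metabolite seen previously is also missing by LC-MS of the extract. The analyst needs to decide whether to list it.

Possible cause: Preparation may have changed it into the N-desmethyl metabolite. The label is conserved, so recovery looks normal, and both measurements share the affected extract.

Action: Thaw unused plasma from the profiled times. Precipitate once with cold solvent, avoid drying, and immediately run high-resolution LC-MS against the original extract. Confirm any signal at parent plus 15.995 Da by retention time and fragments.

Reporting: Detection in fresh plasma alone means that it circulates, unquantified, and may contribute to the N-desmethyl peak. Until you have checked, state only "not detected in processed extracts."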